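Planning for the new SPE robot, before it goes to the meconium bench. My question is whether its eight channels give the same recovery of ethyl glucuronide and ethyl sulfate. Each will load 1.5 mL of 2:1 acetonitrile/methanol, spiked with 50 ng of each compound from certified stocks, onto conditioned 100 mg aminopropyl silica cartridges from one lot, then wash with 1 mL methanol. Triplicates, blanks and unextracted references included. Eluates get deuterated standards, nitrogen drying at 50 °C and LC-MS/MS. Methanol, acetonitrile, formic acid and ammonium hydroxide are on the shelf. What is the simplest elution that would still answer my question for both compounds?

I only need to compare channels, so recovery can be incomplete, provided it is substantial and repeatable. But eight channels would also agree nicely if a compound stayed on every cartridge, and that would tell me nothing about the robot. Both analytes are anions held by protonated aminopropyl groups, so my eluent has to break that attraction. Plain methanol is already my wash, and acetonitrile would be weaker still.

Formic acid in methanol is tempting because it can neutralise the carboxylate of ethyl glucuronide. Ethyl sulfate, however, stays charged at any acidity formic acid can reach, while the sorbent becomes more fully protonated. I would be relying on formate competition, with a real risk of leaving most of the sulfate behind. Ammonia removes the charge from the sorbent itself, which should release both. A 100 mg bed carries roughly a tenth of a millimole of amine, and a millilitre containing ten percent concentrated ammonium hydroxide supplies about 1.5 millimoles of base, a comfortable excess.

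Would the glucuronide still cling through its sugar hydroxyls? In acetonitrile it might, but methanol competes well for hydrogen bonds, and the ammonium hydroxide brings some water with it. A fully aqueous eluent would be stronger but much slower to dry. Nor does the base worry me much, since contact with these disposable silica beds is brief, ammonia leaves quickly at 50 °C, and both conjugates should survive as involatile salts. The deuterated standards go in after elution, so they correct for drying losses and ion suppression without hiding differences between channels.

I will elute with two 1 mL portions of freshly mixed 90:10 methanol and concentrated ammonium hydroxide, collected in one tube. I am fairly confident this will recover enough of both compounds. My one precaution is to read absolute recovery of each against the unextracted references before comparing channels, so that uniformly tiny peaks, whether from poor elution or loss in the wash, cannot pass as agreement.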